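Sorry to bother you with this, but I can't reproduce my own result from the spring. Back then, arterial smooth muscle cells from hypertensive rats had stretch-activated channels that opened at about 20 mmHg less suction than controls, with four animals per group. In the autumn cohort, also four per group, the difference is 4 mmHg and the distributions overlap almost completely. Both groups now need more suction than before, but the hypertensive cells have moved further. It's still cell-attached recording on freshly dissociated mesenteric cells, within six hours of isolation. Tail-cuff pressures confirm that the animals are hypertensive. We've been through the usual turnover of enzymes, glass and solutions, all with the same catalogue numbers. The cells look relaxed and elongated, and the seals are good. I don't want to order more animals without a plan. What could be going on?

The likeliest explanation is that spring overestimated the difference, with a technical change raising thresholds since then. Four animals per group gives a noisy estimate, especially if patches were counted as independent. Plot one mean per rat against date, and test the group-by-cohort interaction with rat as the replicate. You may find that 20 and 4 mmHg are statistically compatible, or that two rats drove the original result.

My first technical suspect is the enzyme lot. Collagenase and papain activity vary under the same catalogue number, and digestion alters the matrix and cytoskeleton that share load with the membrane. Remodelled hypertensive arteries may digest differently, so a new lot could move that group further, either erasing a real difference or removing an artefact. Healthy-looking cells don't exclude this. Compare the certificates and match by activity rather than weight.

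Next is pipette geometry, since smaller patches need more suction for the same tension. That would move both groups, and could explain the spring gap if they were recorded on different days. Plot threshold against pipette resistance, check the pressure line for leaks and calibration, and reanalyse both cohorts blind with one threshold rule. Also compare age, supplier and the severity and duration of hypertension, because a high cuff reading doesn't guarantee equal remodelling.

Then split arteries from one or two spare rats, ideally including a hypertensive one, between old and new enzymes. If the old lot is gone, compare roughly 70%, 100% and 130% of your usual digestion time, aiming for eight patches each with matched pipettes. A shift approaching 20 mmHg would make digestion a strong candidate.

Only then would I order animals, sizing the cohort from your between-rat variation for a difference of about 10 mmHg. Reserve single lots of enzyme and glass, interleave the groups and record blind. If the gap stays small, report all the cohorts and conclude that any effect is smaller than it first looked.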